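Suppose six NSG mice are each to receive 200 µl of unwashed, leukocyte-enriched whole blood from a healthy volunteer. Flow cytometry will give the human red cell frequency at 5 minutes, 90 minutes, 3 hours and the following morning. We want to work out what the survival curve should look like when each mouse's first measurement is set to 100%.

Let S(t) be the fraction of the dose temporarily sequestered and D(t) the fraction destroyed. Blood contains the remainder, so the plotted value is:

N(t) = 100 × [1 − S(t) − D(t)] / [1 − S(5 min) − D(5 min)].

Predicting an initial dip assumes sequestration follows the baseline. Here it comes first, making the denominator a trough. Whenever subsequent net release exceeds new destruction, N exceeds 100. Therefore predict a rise over 2–4 hours, with little remaining next morning. Release is inferred and its size varies, so check the trough by sampling from 1 minute.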